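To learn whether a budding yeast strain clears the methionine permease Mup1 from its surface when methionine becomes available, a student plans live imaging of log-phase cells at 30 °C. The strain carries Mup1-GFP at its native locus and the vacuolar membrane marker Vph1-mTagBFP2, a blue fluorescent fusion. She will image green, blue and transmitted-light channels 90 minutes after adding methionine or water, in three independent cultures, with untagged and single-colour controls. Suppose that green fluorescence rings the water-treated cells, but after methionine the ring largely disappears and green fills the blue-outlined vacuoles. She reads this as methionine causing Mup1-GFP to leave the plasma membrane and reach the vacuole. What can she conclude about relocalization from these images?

Let's see whether anything other than trafficking could produce that picture. The blue marker could leak into the green channel, and vacuoles can autofluoresce, but the single-colour and untagged controls would expose both. The violet light used for mTagBFP2 can stress cells and bleach GFP, but these are endpoint images, so the trafficking precedes the exposure, and bleaching wouldn't fill a vacuole with green.

Then there's the tag on Vph1, which is a proton pump subunit as well as a landmark. Tagging it might alter vacuolar acidity and hence GFP brightness. But both groups carry it, and a change in vacuolar pH wouldn't explain the lost surface ring. The water-treated cells likewise show that neither the GFP tag nor the handling clears Mup1 by itself.

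What else does methionine do? It represses MUP1 expression, so could the ring just fade as the cells grow? Ninety minutes allows about one doubling at most, which would roughly halve the signal, rather than largely erase it and light up the vacuole. Some newly made Mup1 might go straight from the Golgi to the vacuole, but the protein already at the surface still has to have left.

Finally, GFP resists vacuolar proteases better than Mup1 does, so much of that luminal green is probably free GFP. That would matter if she claimed that intact permease accumulates there. For her claim it actually helps, because the surviving tag records where the fusion was delivered, and luminal signal is what we'd expect from a membrane protein sorted there for degradation.

So her reading holds. If the three cultures agree and the controls are clean, she can conclude that methionine causes Mup1-GFP to leave the plasma membrane and reach the vacuole, and she should go ahead as planned.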